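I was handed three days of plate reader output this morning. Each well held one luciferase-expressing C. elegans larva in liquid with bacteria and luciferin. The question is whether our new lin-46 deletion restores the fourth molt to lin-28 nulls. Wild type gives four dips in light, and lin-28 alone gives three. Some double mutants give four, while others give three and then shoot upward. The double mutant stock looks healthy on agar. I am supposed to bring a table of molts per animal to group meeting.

I could enter the odd ones as "three molts, then burst," since vulval rupture does raise the signal. But a rise where a dip was due can also be a molt in which the pharyngeal cuticle failed to come off. I would then be dropping the very molt I was asked about, blaming the wrong tissue, and possibly calling live animals dead.

First I will sort the traces into normal dips, clean stops, rises replacing a dip, rises after a finished dip, and incomplete dips. Replacement suggests failed shedding, whereas a rise after the final molt could be bursting. Incomplete dips get flagged as possibly aberrant molts. I will number molts by order within each animal, because a slow mutant's third can line up with the wild-type fourth.

Then I need the worms themselves. I will repeat the run, stop it after the rises, and recover animals by well number, including doubles with normal traces. The healthy stock settles nothing, since this defect can be confined to liquid.

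Under differential interference contrast (DIC), I will check each head for old cuticle attached through the mouth plug or a partly torn-out pharynx. I will also check for tissue extruded through the vulva. Late-stage embryos inside would argue against immediate death, though starvation could explain their retention without any primary vulval defect.

My table needs separate columns for completed and attempted molts, with the culture conditions underneath. Three dips plus confirmed failed shedding means three completed and four attempted, which is partial suppression. For animals that really burst, the count is a minimum. I would rerun that strain on cdk-1 RNAi to block vulva formation, beside empty vector, and look for further molts.

This reading rests on endpoint microscopy of one genotype, and the extra light is unexplained. Those rows stay provisional until I have seen the heads.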